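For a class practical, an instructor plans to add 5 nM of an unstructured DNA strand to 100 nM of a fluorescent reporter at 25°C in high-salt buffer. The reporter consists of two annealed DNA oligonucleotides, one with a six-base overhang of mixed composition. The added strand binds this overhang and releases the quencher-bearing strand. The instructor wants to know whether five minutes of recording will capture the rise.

Five minutes should be ample. A longer wait and a ten-base overhang are needed when DNA must displace DNA from a PNA strand, where rates at 37°C only approach 10⁵ M⁻¹s⁻¹. Both strands of this reporter are DNA, so the usual rule applies: about six bases bring the rate constant k near 10⁶ M⁻¹s⁻¹. With excess reporter at R = 100 nM, the time to 90% signal is 2.3/(kR), or roughly 23 seconds. Keep the design, begin recording before adding the input, and read every second or two.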